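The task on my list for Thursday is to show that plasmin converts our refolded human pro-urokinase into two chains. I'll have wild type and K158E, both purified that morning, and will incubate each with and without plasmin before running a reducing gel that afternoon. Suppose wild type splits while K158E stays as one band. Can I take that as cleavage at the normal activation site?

I should read the gel in the usual way, with K158E as my resistant control. Plasmin doesn't visibly cleave it.

Extra care belongs to intrinsic activity measurements, since a month refrigerated without inhibitor raises wild-type activity about tenfold and K158E's reading slightly. Those call for storage in 10 mM benzamidine, size exclusion just before assaying, and an upper-limit interpretation. Thursday's protein is fresh, and I'm not measuring trace activity. I'll run the four lanes and score that pattern as activation-site cleavage.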